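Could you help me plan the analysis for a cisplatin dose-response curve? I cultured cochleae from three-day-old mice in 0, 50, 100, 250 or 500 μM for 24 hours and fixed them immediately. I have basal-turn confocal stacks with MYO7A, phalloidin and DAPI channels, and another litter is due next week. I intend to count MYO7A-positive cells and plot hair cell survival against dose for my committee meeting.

Your 500 μM group, fixed straight out of drug, needs special care. That exposure can leave intact hair cells with barely detectable MYO7A, probably by inhibiting protein synthesis, so your curve could show survivors as dead.

Score every dose from phalloidin and DAPI. Count a cell wherever a bundle or cuticular plate overlies an intact nucleus, even without MYO7A. Plot cells per 100 μm, and report staining intensity separately.

With next week's litter, give parallel explants 24 drug-free hours before fixation. Expect staining to return almost fully while structural counts hold steady.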